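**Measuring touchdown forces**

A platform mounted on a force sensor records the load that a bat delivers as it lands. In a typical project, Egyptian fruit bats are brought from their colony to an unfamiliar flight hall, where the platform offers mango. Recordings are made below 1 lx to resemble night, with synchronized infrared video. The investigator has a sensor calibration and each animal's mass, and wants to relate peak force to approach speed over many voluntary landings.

Every usable force trace comes from an animal that has found the platform, and learning where it is can require more light than returning to it. Egyptian fruit bats are highly visual. They probably learn a hall by sight, which has a longer range than their sonar, and draw on memory when it is dim. Keeping night conditions from the outset may therefore yield few or no reliable performers, even after a hundred or so attempts apiece.

Prepare the animals in four stages.

1. Bolt the platform in its recording position and mark the spot. At about 28 lx, let the bats fly freely until they discover the mango. Place unreachable mango around the hall so that odor does not identify the target.
2. Keep this illumination while varying the release point. Give a three-minute rest after landings, and continue until each bat succeeds on 80% of flights on two days running.
3. Reduce the light to the recording level, leaving the platform and tripods where they are. Train each individual until it meets that standard again.
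4. Collect forces only from bats that have qualified in dim light. For those that struggle, further lit sessions or a gradual fade are sensible but untested remedies.

Expect more circling after dimming, and about one failure in five flights. Accept touchdowns that follow repeated passes, but label direct ones separately. Demanding first-pass landings could exclude trained animals.

Always return the platform to its mark after servicing the sensor, since a bat may steer toward a remembered position. To assess this, displace it on no more than one mid-session flight per day and inspect the path.

Support for this procedure is limited, and prolonged dim training or stepwise shaping might also work, so follow each animal's learning curve. It may not carry over to less visual species, and it is unsuitable for studying learning without sight.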